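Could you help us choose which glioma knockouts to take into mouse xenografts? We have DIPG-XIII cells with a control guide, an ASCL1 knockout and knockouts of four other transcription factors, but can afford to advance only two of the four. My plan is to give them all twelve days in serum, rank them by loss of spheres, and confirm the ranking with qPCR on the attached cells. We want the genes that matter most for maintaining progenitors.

Base the shortlist on sphere regrowth after four to five weeks in serum. At day twelve, even control DIPG-XIII cells have lost their spheres and attached, so you would be assigning mice on small differences. Controls produce floating spheres again after two to three weeks of increased death. ASCL1 knockouts do not, which gives you an all-or-none benchmark.

1. Start with a few flasks per genotype, as your four candidates may behave differently from ASCL1. As a safeguard, use stocks with no history of serum exposure.

2. A workable setup is 1 million dissociated cells per T25 in high-glucose DMEM/F-12 plus 10% fetal bovine serum. Grow each genotype in stem medium too, so that you can recognize knockouts that grow badly everywhere.

3. Return floating cells at each feed, inspect weekly, and carry on when the cultures begin dying.

4. In weeks four to five, average the spheres in ten random fields at 4x or 10x. Multiply by flask area over field area. Should controls still be bare, keep watching, and move to another assay if nothing appears by about ten weeks.

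5. Run qPCR on spheres and attached cells as separate samples, measuring the target in each. Attached controls lose nearly all their ASCL1 by about ten weeks and resemble knockouts in expression, making that fraction alone a poor basis for ranking. Before calling any attached populations equivalent, replate them in stem medium. Controls take off rapidly, while ASCL1 knockouts recover slowly or not at all.

6. For promising candidates, put back a guide-resistant copy of the gene and look for spheres to return, allowing for partial rescue.

These counts identify genes needed for regrowth in serum, and the mice will test their importance in tumors. Advance up to two knockouts that grow well in stem medium but make few or no spheres once the controls have recovered.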